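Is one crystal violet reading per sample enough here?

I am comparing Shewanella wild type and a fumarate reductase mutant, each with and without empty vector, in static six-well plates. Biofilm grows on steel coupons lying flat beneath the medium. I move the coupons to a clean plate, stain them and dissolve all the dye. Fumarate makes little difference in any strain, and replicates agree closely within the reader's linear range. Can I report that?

Yes. A single reading can mislead when it combines bottom biofilm with a heavy ring from the air–liquid interface, which an empty vector sometimes enlarges. Your coupons were fully submerged and were moved before staining, so any ring stayed behind in the growth plate and contributed no dye.

Subtract a sterile coupon blank and compare the fumarate responses between strains as usual. Report the fold changes with confidence intervals from independent cultures, and conclude that fumarate had little effect on biofilm on steel under these conditions.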